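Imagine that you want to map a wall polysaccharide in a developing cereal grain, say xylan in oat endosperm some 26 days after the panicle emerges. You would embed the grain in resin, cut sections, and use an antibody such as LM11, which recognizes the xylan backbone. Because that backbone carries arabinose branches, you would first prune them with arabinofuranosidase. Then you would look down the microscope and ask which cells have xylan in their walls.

You'll be tempted to answer that the bright ones do and the dark ones don't. But in oat at that age, three or four layers of cells just under the aleurone, the endosperm's outer layer, stay almost dark after the enzyme. Use sodium hydroxide and they light up strongly. Signal rises across the rest of the endosperm too. Our best guess is that alkali strips acetyl groups, though it could be freeing xylan from other polysaccharides.

So take four neighboring sections. Give them all 2 M urea for half an hour, and wash well in phosphate-buffered saline, or PBS. Urea helps binding, but it won't fill that band.

Now comes the step that matters most. Two sections get 0.05 M sodium hydroxide for ninety minutes at room temperature. At the same temperature, the third gets arabinofuranosidase, 1 mg/mL in PBS, for an hour, and the fourth gets plain PBS. Wash until neutral. Then digest one of the alkali pair with xylanase, 1 mg/mL, for an hour.

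Block everything for thirty minutes in PBS with 1% bovine serum albumin. Add LM11 in that buffer for at least an hour at room temperature, then overnight at four degrees Celsius. Wash, add your labeled secondary, and image without changing the settings. Read the pictures for where xylan is, and don't turn brightness into an amount.

What about younger oats, another cereal, or another backbone antibody? Those cases remain open, so make this comparison before interpreting any dark patch.

Then decide. If signal survives xylanase, sort out specificity first. If the enzyme and alkali maps agree, drop the alkali for that tissue and stage. If a region is always dark, write "not detected" and do the chemistry before saying "absent." And if alkali brings up signal that xylanase wipes out, report masked xylan and keep the alkali.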